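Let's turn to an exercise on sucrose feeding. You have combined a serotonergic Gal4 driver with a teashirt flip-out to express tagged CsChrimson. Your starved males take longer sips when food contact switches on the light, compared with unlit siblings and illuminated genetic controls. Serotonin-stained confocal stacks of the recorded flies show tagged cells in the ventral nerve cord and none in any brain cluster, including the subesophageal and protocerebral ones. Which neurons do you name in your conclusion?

Think back to when this sort of conclusion goes wrong. With Trh-Gal4, the teashirt flip-out can leave a few lateral subesophageal and posterior lateral protocerebral cells labeled, the SEL and PLP neurons. The SEL cells look, from where they sit, like sugar-responsive neurons. When those cells are present, or when nobody has looked, you have to attribute longer sips to the cord, SEL and PLP population as a whole.

Now look at what you were given. The stacks show the effector itself, in the very flies that were recorded, with serotonin marking the clusters. Those clusters carry no tag. Different drivers can leave different brain cells or none, and yours leaves none. You have no brain expression to remove and no extra group to name.

So carry on with the ordinary analysis. Keep sip duration separate from the intervals between sips. Divide the mean difference by the pooled standard deviation if the data are roughly normal, or use Cliff's delta if they are not. Then write that activating serotonergic neurons of the ventral nerve cord lengthened sips in starved males.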